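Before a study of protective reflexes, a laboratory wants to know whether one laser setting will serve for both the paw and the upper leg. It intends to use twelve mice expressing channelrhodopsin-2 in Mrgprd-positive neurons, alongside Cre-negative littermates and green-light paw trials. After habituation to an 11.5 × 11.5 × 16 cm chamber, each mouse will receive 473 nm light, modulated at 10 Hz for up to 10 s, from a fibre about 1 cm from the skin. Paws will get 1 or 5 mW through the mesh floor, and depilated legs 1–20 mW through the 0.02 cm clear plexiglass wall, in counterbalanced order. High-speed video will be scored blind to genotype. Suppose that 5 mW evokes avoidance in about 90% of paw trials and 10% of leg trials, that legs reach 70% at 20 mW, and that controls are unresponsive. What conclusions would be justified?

From the position of a Mrgprd-positive nerve ending, what matters is the blue light reaching its membrane. Each pulse opens channelrhodopsin within milliseconds, and the mouse responds if enough fibres fire strongly enough. At 10 Hz, some desensitisation may develop over ten seconds, but both sites receive the same pattern, and counterbalancing spreads any fatigue or learning between them.

An ending in the leg receives light that has crossed plexiglass, which a paw ending does not. Clear acrylic absorbs almost no blue light over 0.02 cm, and reflection at its two surfaces costs roughly 8%, so 5 mW becomes about 4.6 mW. So thin a sheet also barely changes the spot size. At 20 mW, the leg receives about 18 mW and still responds less often than the paw does at 5 mW. The wall would have to remove more than three quarters of the light to explain this, which is implausible.

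The mouse also experiences depilation and can shift position during a trial. Irritated skin would tend to increase responsiveness, opposing the observed difference. Movement could shorten leg exposure, but a habituated, resting animal is unlikely to drift out of the beam often enough to turn 90% into 10%, and the video would reveal it. Unresponsive littermates and green-light trials argue against the animal simply reacting to warmth or a visible flash.

The justified conclusion is that channelrhodopsin-driven avoidance is much more readily evoked from the paw, and that 5 mW will not serve both sites. The leg can respond, but needs over four times the power to approach the paw's response rate. Separate settings are appropriate, starting with 5 mW for paws and 20 mW for legs, accepting about 70% responses there. The data do not establish whether the difference arises from skin optics, innervation density or spinal processing.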